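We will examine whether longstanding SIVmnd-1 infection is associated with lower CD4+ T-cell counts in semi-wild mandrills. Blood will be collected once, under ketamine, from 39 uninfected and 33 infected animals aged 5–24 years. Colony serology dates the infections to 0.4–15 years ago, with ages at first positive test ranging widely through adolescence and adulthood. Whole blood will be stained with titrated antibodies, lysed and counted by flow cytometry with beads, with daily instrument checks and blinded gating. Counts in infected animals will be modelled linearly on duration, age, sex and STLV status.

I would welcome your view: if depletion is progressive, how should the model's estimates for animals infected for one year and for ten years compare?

Bead-based counting was developed for human blood, and it relies on antibodies recognising the cells and on lysis sparing lymphocytes. Mandrill blood should meet both requirements with cross-reactive clones, and your titration would reveal poor staining. The method also assumes that helper cells keep their CD4. Some African monkeys down-regulate it, so check whether CD4-negative T cells rise as CD4 counts fall. That would affect the explanation for a decline, but your endpoint is the CD4+ count itself, which would still be lower.

The model also needs duration to be separable from age, since counts can fall with ageing. If all the animals had been infected at the same age, that would fail. Your widely spread ages at first positive test provide similarly aged animals with different durations, and the uninfected group offers a check on the age trend. Some correlation will widen the interval, but it should not reverse the expected slope.

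If depletion is progressive, the model should therefore estimate a lower count at ten years than at one, for the same age, sex and STLV status. The difference will be nine times the annual duration coefficient, and both times lie within your sampled range. A slow decline could still have a confidence interval that includes zero with 33 animals.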